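When you profile a CYP79's substrates by expressing it with glucosinolate pathway genes in Nicotiana benthamiana, the no-CYP79 control is not a fixed blank. Its trace benzyl glucosinolate, roughly 1 nmol/g with the aliphatic core pathway, becomes undetectable when CYP79D2 is added. Its 2-methylpropyl glucosinolate, made with the aromatic core pathway, likewise disappears with CYP79A2. Subtracting the control can therefore underestimate an enzyme's output by up to the whole background, enough to erase a minor activity.

The background probably comes from host oximes. Competition for substrate is one possible reason it vanishes, and the burden of extra Agrobacterium or another overexpressed protein is another. Whether weak enzymes or other hosts behave alike is not established, but keeping values unsubtracted costs nothing, so do it there too.

Run your candidates alongside a no-CYP79 control and an active CYP79 that does not use the amino acid in question. Keep the downstream strains and their doses identical, and measure every product in both controls, with detection limits well below the background.

A significant excess over the no-CYP79 control shows that adding the enzyme increases that product, since suppression cannot create an excess. Ordinary subtraction is fine when the product is far above background or absent from that control.

Otherwise, give a range. With candidate mean M and no-CYP79 mean B, the enzyme contributes between max(0, M − B) and M, before sampling error and provided it does not raise host production. A signal equal to background is unresolved, because it could be all host or all enzyme. If that substrate matters, check it by a direct assay. The first thing to try is measuring oxime formation in microsomes given that amino acid alone.

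Expect yields to depend on the co-expressed pathway. In these leaves, both core pathways handle aliphatic and aromatic substrates, but CYP79C2 gives about two to five times more of its major products with the aromatic one. Running both is one way to look for additional products. When chain elongation genes join the aliphatic pathway, CYP79C2's benzyl glucosinolate becomes undetectable, though a lower dose of each strain in the larger mix may contribute. Keep those genes in a separate treatment.

For every profile, name the co-expressed pathway and report the unsubtracted values beside both controls.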